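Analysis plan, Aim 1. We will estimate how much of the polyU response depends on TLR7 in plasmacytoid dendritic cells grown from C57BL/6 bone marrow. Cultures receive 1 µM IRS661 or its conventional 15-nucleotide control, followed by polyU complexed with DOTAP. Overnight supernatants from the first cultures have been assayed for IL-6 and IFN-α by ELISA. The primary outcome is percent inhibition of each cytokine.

A percentage calculated straight from these wells could overstate inhibition. The conventional control can itself induce both cytokines and boost polyU-driven IL-6, while leaving polyU-driven IFN-α apparently normal. We will therefore repeat the assay with an equimolar, fully phosphorothioated 20-mer scramble of IRS661. Because evidence on these controls is limited, we will compare the scramble with vehicle in medium, DOTAP alone and complexed polyU. It will serve as our reference only if both cytokines stay at baseline without polyU and neither rises nor falls relative to vehicle with polyU.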